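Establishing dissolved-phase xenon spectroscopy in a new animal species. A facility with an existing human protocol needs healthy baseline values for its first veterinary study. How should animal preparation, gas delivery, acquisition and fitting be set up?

Keep your human sequence, but use two or three pilot animals to establish the dose and peak positions before fixing the protocol. Membrane is usually near 197 ppm, but the RBC peak on room air varies from about 218 in humans to about 211 in rats and pigs, and is poorly resolved in mice. Xenon in a fresh blood sample can help locate it.

With your veterinarian, plan species-appropriate fasting, intubation and ventilation. Propofol infusion suits many larger mammals, while isoflurane is easier in rodents but affects pulmonary vascular tone. Start prone at 8 to 10 mL/kg, 5 cmH2O PEEP and a fixed 30 to 40% oxygen, since oxygenation moves the RBC peak. Maintain normal temperature and end-tidal CO2, monitor saturation and blood pressure, and measure hemoglobin, which affects RBC signal.

Record arterial PO2 just before scanning too. In pigs the RBC peak falls as oxygenation rises, opposite to humans, and appears to keep falling beyond full saturation. Check your species by scanning the pilots at two or three oxygen levels, allowing about 20 minutes after any change, including preoxygenation.

Recruit a few minutes before each dose. From end-expiration, give about one tidal volume of xenon blended with nitrogen through a valve close to the tube, then hold for 6 to 10 seconds and record airway pressure. Allow for dead space, and keep oxygen and metal fittings away from the stored dose to preserve polarization. Small animals do better with repeated xenon and oxygen breaths and brief gated holds.

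Use the smallest coil that fits, shim, and calibrate frequency and flip angle for each animal. Center between the dissolved peaks, starting with a 20 degree flip, 15 ms TR, 512 points over about 10 ms, and 400 to 500 acquisitions. Discard roughly the first 100 to clear downstream signal. Keep TR and flip fixed because the ratio depends on both.

Fit complex time-domain data with Lorentzian gas and RBC lines and a Voigt membrane line, referenced to gas. Widen the human frequency bounds and heart-rate filters, inspect residuals, and refit anything sitting on a limit. If RBC is unresolved, report total dissolved-to-gas signal.

For preliminary baselines, report shifts, linewidths and ratios, alongside inspired oxygen and arterial PO2, from six to ten animals with duplicate doses, rescanning several on another day.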